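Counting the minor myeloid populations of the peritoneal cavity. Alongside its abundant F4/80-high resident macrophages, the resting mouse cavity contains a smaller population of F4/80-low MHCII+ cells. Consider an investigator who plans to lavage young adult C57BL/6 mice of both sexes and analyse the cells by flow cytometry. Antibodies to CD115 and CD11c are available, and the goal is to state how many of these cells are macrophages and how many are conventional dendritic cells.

Two subsets can be named from their surface alone. Once dead cells, T and B cells, neutrophils and eosinophils have been excluded, F4/80-low MHCII+ cells expressing only CD115 are macrophages, and those expressing only CD11c are dendritic cells. Cells expressing both are of mixed identity, and CD64 fails to distinguish them. Treating them all as macrophages risks an overcount, whereas rejecting them all discards true macrophages.

Intracellular RELMα is used to divide this third subset. Surface-stained cells are fixed, permeabilized and stained for the protein, and a fluorescence-minus-one control defines the threshold. Double-positive cells containing RELMα are counted as monocyte-derived macrophages. Those lacking it are likely to be dendritic cells, but monocytes lack it too, so they are reported as a separate, probable category. F4/80-high macrophages lie outside the gate and need no such division.

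The lineage evidence comes from young adult females at steady state, and the split is not established in males. In a mixed cohort, therefore, stain every sample, tabulate the sexes separately, and base the lineage assignments on the females.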